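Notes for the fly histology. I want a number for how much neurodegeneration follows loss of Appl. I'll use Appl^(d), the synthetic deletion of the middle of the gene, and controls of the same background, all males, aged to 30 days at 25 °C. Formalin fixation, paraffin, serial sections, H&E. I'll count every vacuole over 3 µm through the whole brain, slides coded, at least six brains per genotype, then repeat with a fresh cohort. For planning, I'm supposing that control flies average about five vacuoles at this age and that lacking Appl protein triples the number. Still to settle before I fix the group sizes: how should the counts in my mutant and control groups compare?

A male carrying this X-linked deletion has no intact Appl copy, so his neurons spend all thirty days without the normal protein. Could they be missing something else too? The deletion would have to remove or disturb another gene that matters for brain maintenance. Because it takes out the middle of Appl, loss of flanking genes is unlikely. A regulatory effect is conceivable, but nothing here suggests one large enough to change your counts.

These flies are somewhat behaviourally impaired, so the worst affected might die or stick in the food before collection, leaving you healthier survivors. That would require substantial, selective losses to hide a tripling. Appl nulls are viable, and thirty days at 25 °C is middle age, so I would expect little bias with regular food changes. Recording deaths will show whether that holds.

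At collection, the brain goes through brief anaesthesia, fixation and dehydration. Vacuoles accumulated over weeks will not disappear in that time. Processing can add holes, but it would take about five extra per brain in both groups to reduce the ratio to twofold, which is unlikely with prompt, good fixation.

On your assumptions, expect about fifteen vacuoles per mutant brain against five per control, counting each vacuole once across adjacent sections. If standard deviations are roughly six and three, the difference of ten is about 3.7 standard errors with six brains each. Six is therefore workable, and collecting eight to ten per genotype per cohort would cover damaged series and tighten the estimate.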